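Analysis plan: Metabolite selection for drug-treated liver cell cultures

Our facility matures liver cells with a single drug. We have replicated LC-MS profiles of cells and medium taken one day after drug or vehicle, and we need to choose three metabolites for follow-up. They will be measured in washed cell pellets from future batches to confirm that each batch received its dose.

Picking the largest reliable cellular increases is the natural first move, and it is right here. It falls short when metabolites will be added to reproduce a phenotype, since an exported signal may decline in cells and large responses may be incidental. That calls for an inactive comparator and a search of raw medium data. Our metabolites only have to report dosing in pellets, which even an incidental response can do. We will rank significant increases by size and consistency, confirm identities with standards, and validate the best three on independent batches.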